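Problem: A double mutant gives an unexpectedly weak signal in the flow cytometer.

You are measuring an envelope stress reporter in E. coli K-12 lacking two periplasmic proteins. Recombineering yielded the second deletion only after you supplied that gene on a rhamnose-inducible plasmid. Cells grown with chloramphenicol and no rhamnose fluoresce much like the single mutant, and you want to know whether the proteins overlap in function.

Cure the plasmid, because leaky expression can mask the phenotype, and difficult construction does not prove lethality. Passage independent cultures without chloramphenicol or rhamnose, diluting 1:1,000 daily, and replica plate to find the earliest sensitive clones. Confirm both deletions and plasmid loss by PCR. Sequence the parent, intermediate and cured clones. Test any extra mutation by restoring that gene and by disrupting it alone in the parent. Repeat the cytometry beside plasmid-free controls, without either additive. Reserve depletion for a plasmid that only controls lose, or for very sick or suppressor-dependent clones.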